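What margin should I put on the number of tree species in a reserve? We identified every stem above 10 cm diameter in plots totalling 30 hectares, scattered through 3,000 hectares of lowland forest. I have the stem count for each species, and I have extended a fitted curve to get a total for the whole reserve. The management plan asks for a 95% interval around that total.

Sampling 1% of a forest leaves many rare species unseen. Fisher's logseries variance ignores this and levels off at α ln 2, so the real standard error is roughly three to five times larger, even if the model holds.

Recompute it from your s species, n stems, plot area a and reserve area A. Solve s = α ln(1 + n/α), then set ω = aα/n, S = α ln(1 + A/ω), U = S − s, x = a/(a + ω) and X = A/(A + ω).

Var(S) ≈ U + (U/α − X + x)² × α/(s/α − x).

Report S ± 1.96√Var(S), conditional on the logseries.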